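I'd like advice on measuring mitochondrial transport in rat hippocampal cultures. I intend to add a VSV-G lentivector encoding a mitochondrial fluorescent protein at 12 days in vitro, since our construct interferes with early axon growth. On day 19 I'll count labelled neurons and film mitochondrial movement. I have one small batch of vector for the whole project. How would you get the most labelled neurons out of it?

I would run a small pilot with hyaluronidase. By day 12 neurons are harder to transduce, most likely because a coat of hyaluronan-rich matrix shields them, and compensating with extra vector would drain your batch. In rat cortical cultures of that age, the enzyme increases the transduced fraction, by around 20 percentage points with 30 U/mL at a multiplicity of infection of 30. I can't promise that it is either effective or harmless in hippocampal cells, so find out as follows.

1. Get bovine testicular hyaluronidase, Type I-S, and dissolve it on the day. Stay with that preparation, because it is the one known to do the job.
2. On culture day 12, give replicate sister wells your usual vector dose together with 0, 10 or 30 U/mL. In cortical cultures, those enzyme doses alone don't detectably add to cell death.
3. Resist trying more. At 100 U/mL it kills cells in younger cultures, and at 300 U/mL most cells die.
4. Leave the medium on until at least day 14. A briefer treatment may be enough, but I would start with the routine that works.
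5. On day 15, run a dead-cell stain on spare wells from each condition.
6. On day 19, film transport and measure mitochondrial speed and the moving fraction. Give this comparison real attention, because survival alone won't tell you whether the axons behave normally.
7. Fix those wells, stain for a neuronal marker, and count both total neurons and the proportion labelled. You need both, since a higher percentage in a depleted culture is no improvement.

If 10 U/mL gives a useful gain with neuron numbers and transport unchanged, use it. Take 30 U/mL only if you need it and it passes the same checks. Otherwise, do the project without the enzyme.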